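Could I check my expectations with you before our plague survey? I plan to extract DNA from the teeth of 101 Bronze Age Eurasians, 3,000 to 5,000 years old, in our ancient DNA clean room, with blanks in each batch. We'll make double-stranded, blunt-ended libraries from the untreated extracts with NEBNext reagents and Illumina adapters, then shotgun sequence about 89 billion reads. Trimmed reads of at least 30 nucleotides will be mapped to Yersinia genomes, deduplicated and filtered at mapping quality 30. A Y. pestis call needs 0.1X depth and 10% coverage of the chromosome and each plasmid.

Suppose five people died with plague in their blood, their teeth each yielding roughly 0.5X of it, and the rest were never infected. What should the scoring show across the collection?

Let's put the expected signal next to the threshold. We have about 880 million reads per person. With a 4.65 megabase chromosome and fragments of roughly 50 bases, 0.5X means about 46,000 unique plague reads. Scattered randomly, those cover about 39% of the chromosome, whereas reaching 0.1X and 10% coverage takes about 10,000 reads. Even if terminal damage and the filtering of repeats cost us a further third, we keep roughly 0.33X and 28% coverage.

Next we check whether requiring every plasmid could lose a true case. The smallest, pPCP1, is only 9.6 kilobases, but we need about 20 reads and expect about 100 even before allowing for its high copy number. Early strains may lack roughly 20 kilobases around ymt on the 96 kilobase pMT1. At chromosomal depth, that takes us from 39% to about 31% coverage, still comfortably enough. The third plasmid, pCD1, should pass with a similar margin.

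Could an uninfected person pass through modern contamination? We would need around 10,000 distinct fragments spread across the chromosome, plus all three plasmids. Y. pestis is not an ordinary reagent contaminant, and nothing here suggests a laboratory source. Traces of E. coli DNA, cloning vectors or soil relatives can match conserved genes or a plasmid origin, but are very unlikely to satisfy all four coverage requirements together. The blanks would reveal a shared source, and our untreated libraries retain the terminal C-to-T and G-to-A changes that distinguish ancient molecules from modern ones.

We should therefore see five positives and 96 negatives, with the blanks also negative. The five should show roughly 30–40% chromosomal coverage, all three plasmids above threshold, and short, damaged fragments. The others may have scattered Yersinia matches, but should not meet the full rule.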